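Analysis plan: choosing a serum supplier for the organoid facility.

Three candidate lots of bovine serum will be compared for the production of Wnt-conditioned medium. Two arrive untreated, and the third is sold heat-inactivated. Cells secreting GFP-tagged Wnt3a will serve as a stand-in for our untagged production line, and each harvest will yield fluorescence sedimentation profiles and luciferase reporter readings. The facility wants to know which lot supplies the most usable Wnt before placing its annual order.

Obtain an unheated sample of the third lot, and compare suppliers only at matched heat treatment. Inactivation at 56 °C appears to damage afamin, the serum carrier of Wnt3a. It lowers the 7 S complex and leaves predominantly high-molecular-weight (HMW) Wnt3a, so ranking the bottles as delivered would confuse processing with lot quality.

For every lot, cultures will receive untreated serum, preheated serum, or preheated serum plus purified afamin. Harvests will be sedimented without detergent or concentration. From c(s) distributions corrected for viscosity and density, we will report fractional areas for the complex (near 7.0 S) and HMW species (the peak near 9.6 S and beyond). Medium from nonexpressing cells will define background. The size of the heating effect is not well established and will be estimated for each lot.

HMW content will not disqualify a supplier. These assemblies account for roughly half the signal with undamaged afamin, can be dispersed by Wnt-binding proteins, and seem to retain activity. Usability will instead be judged by reporter response, both per volume and per background-subtracted GFP fluorescence, and confirmed with the untagged line.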